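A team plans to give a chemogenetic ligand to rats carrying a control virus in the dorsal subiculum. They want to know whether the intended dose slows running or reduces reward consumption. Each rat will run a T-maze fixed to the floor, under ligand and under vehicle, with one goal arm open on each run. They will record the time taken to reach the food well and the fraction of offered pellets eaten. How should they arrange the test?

Keep the maze stationary and compare ligand with vehicle within each rat. This follows from how each number is produced.

Consider first an alternation score. A rat earns it by distinguishing the arm just visited from the other, and it has room landmarks, direction and the arms' own features to draw on. Losing one source of information need not lower the score if another suffices. That is probably why chemogenetic inhibition of the dorsal subiculum causes no clear deficit on a stationary maze, yet impairs alternation when the maze is turned between sample and choice.

Now consider the team's numbers. Speed is path length divided by running time. Consumption is pellets eaten divided by pellets offered. With one arm open, the route and the offer are both set by the experimenter. Neither ratio depends on which cues would guide a choice, so switching cues cannot conceal sluggishness or poor appetite. Turning the maze would add work without improving either measurement.

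The procedure is therefore the ordinary one.

1. Habituate the rats until they run and eat readily, so that early hesitation does not dominate the times.
2. Hold food restriction, reward size and time of day constant, since these affect motivation.
3. Give ligand and vehicle on separate days in counterbalanced order, using the intended dose and injection interval and allowing for washout.
4. Run equal numbers of left and right trials, timing each from release to the well and counting the pellets eaten.
5. Calculate each rat's median speed and fraction eaten under each treatment, then subtract vehicle from ligand.
6. Report the mean paired differences with confidence intervals, and compare them with the smallest changes that would matter.

The team should run this dose check on the fixed maze as planned.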